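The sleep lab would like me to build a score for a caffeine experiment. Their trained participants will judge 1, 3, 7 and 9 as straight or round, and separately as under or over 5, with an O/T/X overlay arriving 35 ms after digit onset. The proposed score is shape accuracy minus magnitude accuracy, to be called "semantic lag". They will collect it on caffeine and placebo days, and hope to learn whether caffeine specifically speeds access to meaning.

That name assumes too much. The overlay masks 1 and 7 more strongly than 3 and 9, and shape, which groups them, usually comes out ahead. The score might therefore shift with visibility alone.

Why does shape lead? Most likely people say "straight" when nothing gets through, which rescues the hard digits in that task only. That is just partly tested, and shape may simply demand less information. The cause is unsettled, but either way I need visibility modelled before interpreting the score.

I'll request detection trials too, half of them empty, and seven intervals across roughly 8 to 100 ms, with 100 trials per task at each. For each person and day, I'll fit hits and false alarms through accuracy = s + (1−s)g, with s = 1−exp(−(interval/α)^β). Digits and blanks each get an α shared across tasks, β is common, and a guessing rate per task supplies the correct-guess probability g. The rival fit assigns α by task.

If the item fit's AICc is over 10 lower, the gap needs no semantic explanation, though one could still contribute. Otherwise it stays unexplained. I'm dropping "semantic lag" from the protocol.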